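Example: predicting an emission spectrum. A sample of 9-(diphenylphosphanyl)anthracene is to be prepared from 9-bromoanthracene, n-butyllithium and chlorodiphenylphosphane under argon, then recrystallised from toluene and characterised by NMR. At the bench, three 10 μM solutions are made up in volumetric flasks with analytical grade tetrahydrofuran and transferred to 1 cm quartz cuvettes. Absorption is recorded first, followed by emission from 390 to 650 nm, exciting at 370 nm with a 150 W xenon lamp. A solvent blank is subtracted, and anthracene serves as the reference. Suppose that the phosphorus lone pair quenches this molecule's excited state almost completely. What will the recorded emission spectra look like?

The spectra will most likely show distinct blue emission at roughly 400–500 nm, red-shifted and less sharply structured than anthracene's, but it will come mainly from the phosphane oxide.

The phosphane alone would give an almost flat trace. However, the argon protection ended with the synthesis. Air-saturated THF contains roughly 2 mM oxygen, about 200 times the phosphane concentration, and may also contain peroxides. Illuminating an anthracene chromophore in this solution further encourages oxidation at phosphorus. Forming the P=O bond removes the quenching lone pair and restores fluorescence.

Very little conversion is needed. Taking illustrative quantum yields of 0.001 for the phosphane and 0.5 for the oxide, 1% oxidation would give five times as much light as all the remaining phosphane. The earlier NMR spectrum cannot exclude this, and the solvent blank cannot remove it. The intensity will probably vary among the three solutions and grow with repeated scans.

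To measure the phosphane itself, use degassed, peroxide-free THF in sealed cuvettes, keep exposure brief, and compare any residual emission with that of the authentic oxide.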